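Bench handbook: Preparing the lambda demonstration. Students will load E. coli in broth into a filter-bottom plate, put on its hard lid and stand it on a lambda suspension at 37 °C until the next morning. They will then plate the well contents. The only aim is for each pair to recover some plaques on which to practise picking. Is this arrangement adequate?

Yes. A loose lid makes overnight lambda enrichment look negative when the host is in soft agar. These wells hold broth, which yields phage under either a lid or adhesive PCR film. Film gives higher titres and is the default when searching samples, but this class needs only something to pick.

1. Remove the underdrain and load the broth culture. The membranes must be exposed to reach the suspension.
2. Set the lidded plate on the reservoir without trapping bubbles, because phage needs a liquid path into each well.
3. Incubate as planned, then collect and filter the broth to remove bacteria. Wells may look emptier by morning, which is no reason to discard them.
4. Plate a tenfold series on E. coli lawns, starting with undiluted filtrate, so that some plates have separate plaques.
5. Record recovery as yes or no, since the counts depend on the cover and do not by themselves demonstrate multiplication.

Run the class with the existing lids, and have each pair pick a well-isolated plaque.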